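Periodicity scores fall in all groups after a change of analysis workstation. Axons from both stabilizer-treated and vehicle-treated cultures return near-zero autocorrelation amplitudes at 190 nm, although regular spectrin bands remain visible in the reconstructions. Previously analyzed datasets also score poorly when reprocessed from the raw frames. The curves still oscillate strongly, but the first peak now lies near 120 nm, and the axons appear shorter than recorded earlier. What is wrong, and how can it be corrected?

The camera pixel size is almost certainly set incorrectly on the new workstation. A peak at 120 nm instead of 190 nm means that distances have shrunk to about 63% of their true value, which also explains the shorter axons. The score collapses because 190 nm now falls near the trough between the first and second peaks. A default of 100 nm per pixel replacing a true 160 nm would fit closely.

To confirm this, compare the camera settings in the reconstruction software with those on the old workstation or in an old log. If they match, check the rendered pixel size assumed by the autocorrelation script. Measuring one axon in both the old and new reconstructions locates the error: wrong lengths in the localization coordinates implicate reconstruction, whereas correct coordinates implicate rendering or scoring.

Enter the true pixel size, calculated as physical camera pixel size times binning divided by total magnification, or measured with a stage micrometer. Do not derive it by forcing the peak to 190 nm. Check gain and offset too, since they may also have reverted to defaults.

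Reprocess one old dataset and confirm that its lengths and scores return, then rerun everything analyzed since the change from the raw frames, because filters specified in nanometers were also affected. No new imaging is needed.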